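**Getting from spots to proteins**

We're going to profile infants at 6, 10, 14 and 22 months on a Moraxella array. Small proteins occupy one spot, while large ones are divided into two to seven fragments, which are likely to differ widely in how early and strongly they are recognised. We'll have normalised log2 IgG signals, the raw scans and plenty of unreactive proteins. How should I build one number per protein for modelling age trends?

**Best answer**

You'll be merging parts that may run on different schedules. In that setting, the part with the highest level needn't be the one that changes, and a summary chosen for signal strength can discard the trend you wanted.

The tempting choice is the brightest fragment, since it preserves a localised response. But if that fragment has already topped out at six months, it will supply the same score at every visit while the rest catch up unseen. The protein would look unaffected by age, and a search for changes of winning fragment would come back clean. Many antigens' fragments do move in step, so let your data decide.

Start with Pearson correlations across visits, for each fragment pair in each infant. Four points make these noisy, so average over pairs and infants. Use your unreactive proteins as the benchmark, and flag strongly bound proteins that fail to beat them. Plot those fragment by fragment, checking the scans for saturation.

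A single unsaturated responder among silent fragments can keep the maximum. Where a bright, motionless fragment sits above changing ones, use the mean of every fragment's log signal, the bright one included, with an identical set at each age. Single-spot proteins keep their own values.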